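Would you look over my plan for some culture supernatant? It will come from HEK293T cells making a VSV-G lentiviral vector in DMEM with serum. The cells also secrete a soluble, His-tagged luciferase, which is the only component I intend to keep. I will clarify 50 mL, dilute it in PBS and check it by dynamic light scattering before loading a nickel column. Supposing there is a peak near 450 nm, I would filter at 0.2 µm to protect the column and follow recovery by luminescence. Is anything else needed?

Your filtration plan is right for this job. A peak of that size matters when someone wants to size or recover the vector. Serum-grown VSV-G lentiviral vector clusters at around 400-500 nm when serum protein is scarce relative to virus, and filtering PBS-diluted harvest at 0.2 µm removes about half the p24. Such a person should size it unfiltered and identify the clusters by diluting an aliquot tenfold in PBS with 10% fetal bovine serum.

You are keeping only a soluble enzyme, which is far smaller than the pores. Whether the peak is vector, cell fragments or precipitate, you want it off the column. Dispersing it would send more particles into your load and add serum protein for you to remove later.

1. Clarify the supernatant by centrifugation, and save a small sample for the starting luminescence reading.

2. Dilute it in PBS as planned, and adjust the pH, salt and imidazole to the resin manufacturer's binding conditions. Choose a resin that tolerates culture medium, or exchange the buffer first.

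3. Take your light scattering reading if you want a record of the load. You do not need to identify the large peak.

4. Pass the material through a low-protein-binding 0.2 µm filter, replacing the filter if it clogs. Free vector particles pass through, so continue to handle the filtrate, column and waste under your usual lentiviral containment rules.

5. Assay the starting sample and filtrate in the same buffer, within the linear range of the luminometer. Multiply each reading by its dilution factor and total volume, then divide the filtrate total by the starting total to obtain recovery.

6. Load the filtrate onto the nickel column, wash, elute with imidazole and pool the fractions that contain the luciferase activity.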